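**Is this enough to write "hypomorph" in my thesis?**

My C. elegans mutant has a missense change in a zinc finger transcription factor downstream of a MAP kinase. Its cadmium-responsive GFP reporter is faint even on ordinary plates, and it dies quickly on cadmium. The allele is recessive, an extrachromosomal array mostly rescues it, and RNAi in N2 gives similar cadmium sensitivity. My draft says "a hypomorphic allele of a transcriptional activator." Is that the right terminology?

**Best answer**

For now, write "a recessive missense allele" and list the phenotypes. Some factors repress until a kinase turns them into activators, and a version that cannot make the change could produce everything you describe. A wild-type copy can mask it, and it blocks protective induction just as RNAi does.

You have fed the RNAi to N2, so now feed it to your mutant. Run both reporter strains with empty-vector controls and look at GFP independently of survival. Depleting a weak activator should leave the signal faint or fainter. Depleting a stuck repressor should bring it back, although the worms may remain as cadmium-sensitive as a null. No change means little unless you verify knockdown.

Then get two nulls and compare wild type with m/m, m/+, m/null, null/+ and null/null, where m is your allele. A hypomorph should not make m/m and m/null worse than null/null.

To justify "activator," measure several native targets in nulls and wild type, with and without cadmium, looking for lost induction. Also cross a null into the kinase null. Restored basal expression, reversed by resupplying the factor, means it represses when signaling is absent.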